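Measuring stunting is meant to pick out plants that resist Verticillium fungus. Yet I read that the least stunted Arabidopsis families can carry the most fungus, probably because fast developers both keep more height and are invaded more. Choosing by appearance may select for speed, and susceptibility with it.

Psychologists have similar trouble scoring how well people learn to ignore a location where distractions often appear. Easily distracted people have more to suppress, so they score higher and pass for better learners. Both measures carry a second trait that nobody set out to measure.

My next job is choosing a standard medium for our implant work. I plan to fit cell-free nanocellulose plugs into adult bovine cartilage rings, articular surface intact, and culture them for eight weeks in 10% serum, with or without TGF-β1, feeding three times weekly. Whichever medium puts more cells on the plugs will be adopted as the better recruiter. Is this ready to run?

My count depends on how many cells come loose as well as how strongly they are drawn, and a group with more of a hidden contributor gets undeserved credit. Where the plants had development time and the volunteers had distractibility, I have tissue decay. Over weeks, cultured cartilage can shed its thin surface layer, apparently freeing chondrocytes that spread onto the implant. TGF-β1 can reduce both erosion and colonization, so I might adopt the medium that preserves cartilage worst. Results differ between labs, so I need to check ours, using several animals.

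Before running this, I'll add blind scoring of erosion and implant cells in every vertical section, with freshly fixed explants as a baseline. Grades will be 0 for smooth, 1 for loss of the thin surface layer, 2 for moderate erosion and 3 for complete surface loss. Unlike a volunteer's distractibility, erosion is changed by my treatment, so I'll report raw counts as well as the still unvalidated comparison at matched grades. I'll favour a medium for recruitment only if its extra cells come with equal or less erosion.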